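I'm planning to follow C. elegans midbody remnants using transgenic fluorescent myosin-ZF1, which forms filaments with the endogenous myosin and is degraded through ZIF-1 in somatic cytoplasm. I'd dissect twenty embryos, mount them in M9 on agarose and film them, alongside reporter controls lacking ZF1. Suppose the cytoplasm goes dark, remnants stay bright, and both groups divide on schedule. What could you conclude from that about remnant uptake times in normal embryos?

The obvious reading is that you have a clearer view of normal remnants. ZIF-1 clears the reporter from somatic cytoplasm, while reporter sealed inside a released remnant is out of reach, so you can follow each bright spot into the cell that engulfs it.

What could undo that? The reporter shares filaments with endogenous myosin, so I wonder whether the recruited ligase might also ubiquitinate its untagged partners. If that stripped the cells of myosin, you could be timing uptake in embryos with a defective cortex.

But the loss would have to be substantial, and these cells need that same myosin for every cytokinesis. Serious depletion should give slow or failed furrows and multinucleate cells. Yours keep dividing on schedule, like the controls, even as their cytoplasm goes dark. The ligase also acts most directly on the protein carrying the degron, and the proteasome can extract a marked subunit while sparing its neighbours. Some small loss remains possible, but uptake would have to be much more sensitive to it than cytokinesis is, and nothing here points that way.

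So the obvious reading holds. Score when each remnant moves from the cell boundary into a cell, measure that from the division that produced it, and report the spread across your twenty embryos for each remnant. You can reasonably take those as normal uptake times at your imaging temperature.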